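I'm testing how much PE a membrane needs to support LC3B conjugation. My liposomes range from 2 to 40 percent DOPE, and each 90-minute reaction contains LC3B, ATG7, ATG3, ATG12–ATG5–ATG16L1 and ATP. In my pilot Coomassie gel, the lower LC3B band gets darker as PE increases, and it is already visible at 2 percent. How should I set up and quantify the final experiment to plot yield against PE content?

Most people would divide the lower band by the lane total and use a no-ATP blank. However, that band can include AMPylated LC3B, a soluble intermediate made by ATG7, so PE-poor membranes may look more productive than they are. The blank misses this because both forms need ATP.

Instead, centrifuge each finished reaction, free of detergent, for half an hour at approximately 180,000 × g. Draw off the entire supernatant immediately, adjust both fractions to one final volume, and run equal volumes in adjacent lanes. Plot **100 × lower pellet band / total LC3B across both lanes**.

Process controls without ATG3, without ATP and without liposomes identically. Real product in the pellet needs all three, whereas the intermediate survives omission of ATG3. Avoid subtracting a constant, because PE-rich reactions may use up the intermediate. Verify sedimentation across your series with a fluorescent lipid.

The overlap is known from TECPR1 reactions, and its extent with ATG16L1 is uncertain. The lower supernatant band, as a share of all LC3B, will show how much it matters here.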